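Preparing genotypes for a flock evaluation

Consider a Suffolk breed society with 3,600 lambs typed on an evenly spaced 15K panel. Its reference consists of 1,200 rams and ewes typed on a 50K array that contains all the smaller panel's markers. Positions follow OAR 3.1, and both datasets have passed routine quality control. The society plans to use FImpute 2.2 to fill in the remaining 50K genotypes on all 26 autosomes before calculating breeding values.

When imputing to whole-genome sequence, FImpute can abort a chromosome over a few megabases where sequence variants are crowded and array markers scarce. Here the reference is itself an array, so there is no mass of sequence variants to cause that failure.

The society should proceed as planned with every marker that passed quality control, including those on chromosome 10. It should match allele coding between panels, supply the pedigree and map, and run all autosomes. The customary accuracy check, masking some withheld reference animals to 15K, is sufficient before calculating breeding values.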